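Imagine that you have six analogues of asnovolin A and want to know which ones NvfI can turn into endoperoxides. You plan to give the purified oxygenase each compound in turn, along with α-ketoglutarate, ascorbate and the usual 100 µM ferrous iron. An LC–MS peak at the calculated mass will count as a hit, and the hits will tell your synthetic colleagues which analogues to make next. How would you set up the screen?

Think about your positive control. In that mixture, asnovolin A itself ends up as a hemiacetal isomer, presumably through cleavage of the new peroxide by free iron. Its mass is exactly the one you calculated. So your scoring rule awards a hit to a reaction that has delivered the wrong compound, and the analogues could fool you in the same way.

Now take the supplement away. The enzyme runs on the metal already present, and the natural endoperoxide becomes the major product. That is your starting condition. Keep EDTA out of the protein preparation, and put 1 mM into a separate control tube, where it will stop the reaction.

For each analogue, set up two reactions that differ only in the 100 µM iron, and compare retention times at the calculated mass. A new peak tells you that the analogue is accepted, but you need its structure before you call it an endoperoxide. Wherever the pair disagree, characterise the product from the tube without added iron, and send your chemists that result.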